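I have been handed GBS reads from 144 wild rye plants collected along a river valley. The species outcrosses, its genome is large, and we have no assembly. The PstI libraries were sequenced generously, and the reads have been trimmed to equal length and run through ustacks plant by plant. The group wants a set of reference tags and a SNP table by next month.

Deep libraries from diverse plants make me wary of cstacks, which can silently drop most shared tags. I will merge with ustacks instead.

First I'll extract every consensus, name it uniquely with its plant identifier, and pool everything into one FASTQ with constant high qualities. Then I'll run ustacks with `-m 1 -M 2 -N 4`. The minimum depth must be one because each record is already a locus. Clusters containing at least 72 distinct plants stay.

Before aligning, I must run blastn all-against-all and keep one tag per group at 98% identity or above. Otherwise two alleles can each attract their own reads, and their SNP vanishes. Bowtie 2 and GATK come next, with about eight reads required per genotype.

The support for this comes from a few plant datasets and older software, so I'll also run cstacks with comparable settings and confirm that I recover nearly all its shared tags. If excess heterozygosity suggests merged paralogs, I'll tighten the mismatch and identity settings.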